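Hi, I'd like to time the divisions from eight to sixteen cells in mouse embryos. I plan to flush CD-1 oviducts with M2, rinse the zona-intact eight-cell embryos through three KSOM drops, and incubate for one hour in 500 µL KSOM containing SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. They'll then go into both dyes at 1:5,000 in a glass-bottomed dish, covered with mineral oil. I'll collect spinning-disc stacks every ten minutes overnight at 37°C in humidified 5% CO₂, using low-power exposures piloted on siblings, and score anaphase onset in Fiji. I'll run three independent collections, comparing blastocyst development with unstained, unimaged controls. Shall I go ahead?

Live-cell dyes are usually optimised on exposed monolayers in large volumes of medium, whereas these embryos have a zona pellucida and will sit under oil. The zona is porous to molecules of this size, so it should not prevent labelling. Oil could absorb some of the membrane-permeant probes and weaken the signal overnight. However, the embryos are first loaded at higher concentration in a generous volume, and dye remains present during imaging. Scoring anaphase requires only recognisable condensed chromosomes, so moderate fading would not shift the measured time.

The probes could also disturb the process being timed. DNA-binding dyes can delay mitosis, particularly under illumination, and the actin probe can stabilise filaments needed for compaction and cytokinesis. Here the stronger exposure lasts only an hour, the maintenance concentrations are low, and spinning-disc illumination has been piloted on siblings. Comparing blastocyst development with unstained, unimaged controls tests the combined burden. It cannot exclude a small delay, but nothing stated suggests a substantial one.

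Some actin signal might enter the DNA channel, yet cortical outlines are easily distinguished from separating chromosomes. Ten-minute intervals locate anaphase onset to about one frame, which is adequate for divisions spread over hours. The eight-cell stage lasts roughly half a day, so an overnight recording should capture most divisions, and any blastomeres still undivided at the end will be evident.

The culture conditions also fit the material. Three rinses remove most of the M2, KSOM is buffered appropriately in 5% CO₂, and oil with humidification limits evaporation. Embryos flushed at eight cells are already past the two-cell block that can affect outbred strains.

The remaining risk is a modest effect of staining or light on absolute timing, and it does not warrant changing this protocol. Go ahead as planned, with fairly high confidence that the recordings will give usable division times.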